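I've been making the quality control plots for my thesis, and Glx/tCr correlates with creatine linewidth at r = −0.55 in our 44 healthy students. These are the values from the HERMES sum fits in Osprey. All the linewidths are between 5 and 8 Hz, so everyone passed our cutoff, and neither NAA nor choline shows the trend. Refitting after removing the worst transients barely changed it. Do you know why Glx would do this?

My best bet is a linewidth-dependent fitting bias, which Glx from the HERMES sum can be prone to. Glx is a set of overlapping multiplets, already weakened by J-evolution at the long echo time of HERMES. As the lines broaden, the pattern blurs and the model can assign some of it to the baseline or neighbouring signals. The tall NAA and choline singlets are much more robust, and their flat ratios also argue against creatine being responsible. This can happen well within 5 to 8 Hz, and dropping transients wouldn't help because the width mostly comes from the shim.

First, make the same plot with Glx from the GABA difference fit, where subtraction removes many overlapping signals. It is often less scattered in adults, but this doesn't hold everywhere, so compare SD/mean and the linewidth trend for both. If it behaves better, use it and report the sum as a sensitivity analysis. Treat either as exploratory, since neither reliably ranks people as short-TE PRESS does.

To test the cause, take your ten narrowest spectra, broaden them in 1 Hz steps up to 8 Hz, and refit with identical settings. Broadening also smooths the noise, so add noise to restore a realistic SNR. The true concentrations haven't changed, so if Glx/tCr falls with a slope like your cohort's, you have your explanation. Overlay the fitted baselines around 2.1 to 2.5 ppm and 3.75 ppm to see where the signal goes.

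If that confirms it, try a stiffer baseline, increasing Osprey's knot spacing from the default 0.4 ppm to around 0.6 and 1.0 ppm. Choose the setting that keeps Glx steadiest in the broadening test without leaving structured residuals, and apply it to everyone. Check that you're fitting with the HERMES basis set for your vendor and echo time, too.

If broadening has little effect, look at voxel placement. Grey matter contains more Glx than white matter, and position also affects the shim. Regress Glx/tCr on linewidth and GM/(GM+WM) together, and see whether the linewidth effect shrinks.

For the thesis, I'd keep all 44, show the plot and include linewidth as a covariate, since it accounts for about 30% of the variance. Check whether it also tracks your groups or behavioural measures, because that could produce a spurious Glx result. If it does, broaden all spectra to a common linewidth and refit as a sensitivity analysis.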